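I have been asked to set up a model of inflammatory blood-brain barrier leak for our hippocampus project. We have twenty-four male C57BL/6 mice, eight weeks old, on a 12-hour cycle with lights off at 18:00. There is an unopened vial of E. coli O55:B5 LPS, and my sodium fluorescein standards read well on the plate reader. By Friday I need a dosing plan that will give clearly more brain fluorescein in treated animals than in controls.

My first thought is to inject once and go higher if the signal is weak. But a single dose may leave me no useful window: in the evening, 3 mg/kg tends to give barely any leak, while 5 mg/kg gives some and can kill. I will instead give 2 mg/kg on two consecutive evenings, which should produce consistent leak with negligible mortality. Why repetition helps is untested.

I will keep the light cycle, since constant darkness suppresses the effect, and avoid morning dosing, which gives little hippocampal leak. My steps are these.

1. I will prepare one LPS lot at 0.5 mg/mL in PBS, thawing aliquots at most twice.
2. On Monday at 19:00, an hour after lights-off, I will inject 2 mg/kg intraperitoneally under red light. Controls will get PBS.
3. On Tuesday at 19:00, I will repeat this using Monday's weights. I will monitor weight and humane endpoints throughout.
4. On Wednesday at 19:00, I will inject 100 µL of 100 mg/mL sodium fluorescein subcutaneously. After 45 minutes, I will anesthetize, collect serum, perfuse with cold heparinized PBS and dissect.
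5. I will weigh and homogenize each hippocampus, then mix its supernatant and 1:200 serum separately 1:1 with 2% trichloroacetic acid. After overnight refrigeration, I will centrifuge, dilute 1:1 in borate buffer and read against standards.
6. After correcting for dilutions, I will divide fluorescein per gram of tissue by fluorescein per microliter of serum to get uptake in µL/g.

The evidence for these doses is thin and other labs' results are mixed, so a few mice go first to confirm survival and separation from time-matched controls. If leak is weak, I will check lighting, timing and LPS handling before touching the dose. Evans blue and 3–70 kDa dextrans cannot confirm success, because I should not expect them to cross.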